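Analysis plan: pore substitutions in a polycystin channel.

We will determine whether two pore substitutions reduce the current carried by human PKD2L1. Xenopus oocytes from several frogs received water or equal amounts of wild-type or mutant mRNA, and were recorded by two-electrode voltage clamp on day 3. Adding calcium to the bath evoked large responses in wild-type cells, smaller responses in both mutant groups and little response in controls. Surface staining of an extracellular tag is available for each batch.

The day 3 recordings will be analyzed as collected. Early recording would be a concern with wild-type polycystin-2, which can appear silent through day 5 and require about 90 ng of mRNA and a week of culture. Our channel is the related but distinct PKD2L1, and its wild-type response is already well above background, so the comparison has a valid reference.

For each oocyte, we will subtract the current before calcium application from the peak evoked current at the same voltage. Cells with an unstable baseline or inadequate clamp will be excluded without knowledge of their group. Within each batch, relative activity will be calculated from group means as (mutant − water)/(wild type − water).

We will compare response amplitudes using a model with construct as a fixed effect and frog as a blocking factor, adjusting for the two comparisons with wild type. Surface staining will help distinguish reduced delivery from altered function. Because calcium entry also recruits endogenous chloride channels, the outcome will be reported as total evoked current.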